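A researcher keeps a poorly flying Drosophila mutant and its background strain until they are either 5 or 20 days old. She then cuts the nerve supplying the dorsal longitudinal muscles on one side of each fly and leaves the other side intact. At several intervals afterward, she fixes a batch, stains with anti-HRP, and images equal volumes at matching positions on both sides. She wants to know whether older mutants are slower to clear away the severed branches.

Start with how the image arises. The antibody binds neuronal membrane, so traced length L is the sum of two parts: S, the length bearing intact synapses, and N, the length without them.

Since L = S + N, any change obeys ΔL = ΔS + ΔN. A fall in S can therefore be canceled or outweighed by a rise in N. This is why length misleads when the question is synaptic maintenance in aging mutants, and why that question calls for the fraction of boutons retaining Synapsin and dPak.

Here the question is the removal of severed branches. A piece of neurite remains uncleared whether it belongs to S or N, so the desired quantity is L itself. Nothing needs to be separated, and conventional tracing applies.

Sum the lengths of all labeled branches and fragments on each side. For each fly, calculate the percentage remaining as 100 × cut-side length / intact-side length. Plot this against time since injury, and compare the curves across genotypes and ages, with flies as replicates. A curve that stays high for longer indicates slower removal.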